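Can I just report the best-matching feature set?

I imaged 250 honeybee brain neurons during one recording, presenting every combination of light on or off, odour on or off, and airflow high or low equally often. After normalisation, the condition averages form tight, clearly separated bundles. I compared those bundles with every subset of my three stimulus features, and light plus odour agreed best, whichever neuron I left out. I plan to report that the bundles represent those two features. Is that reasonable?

Neurons that encode the same single variable have responses pointing along the same axis once they are centred and scaled to unit length. That is why clusters can be matched to features. The best match can contain too few features when candidates are correlated or pooled sessions broaden clusters until they merge. Your equally frequent combinations make the features uncorrelated, and your one recording gives distinct bundles, so your reading is reasonable.

Just make sure the agreement score corrects for chance. Add mirrored responses if either sign is allowed, and run spherical k-means across cluster counts for partitions U. Assign each response to its nearest signed feature by cosine similarity for V. Then calculate adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with MI the mutual information, E[MI] its chance value and H entropy. Set a rule for two-cluster solutions beforehand, since mirroring can create them.

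If light plus odour tops that grid, report two features, along with your stability check and a comparison with category-free simulations.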